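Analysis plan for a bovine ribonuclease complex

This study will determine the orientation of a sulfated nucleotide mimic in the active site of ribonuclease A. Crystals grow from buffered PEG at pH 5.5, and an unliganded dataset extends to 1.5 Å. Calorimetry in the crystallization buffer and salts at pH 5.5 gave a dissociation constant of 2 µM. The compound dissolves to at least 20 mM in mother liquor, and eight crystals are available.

The dissociation constant was obtained at the pH and salt composition in which the crystals grow. Transfer to another pH is warranted when a charged analogue binds poorly under growth conditions, whereas this one already binds tightly. We will therefore soak directly in mother liquor containing 2 mM ligand at pH 5.5, and retain both values during cryoprotection. Predicted occupancy, [L]/([L] + Kd), exceeds 99%, although lattice contacts could lower it. We will require omit density for the entire molecule and assign its orientation from the base before refining the complex.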